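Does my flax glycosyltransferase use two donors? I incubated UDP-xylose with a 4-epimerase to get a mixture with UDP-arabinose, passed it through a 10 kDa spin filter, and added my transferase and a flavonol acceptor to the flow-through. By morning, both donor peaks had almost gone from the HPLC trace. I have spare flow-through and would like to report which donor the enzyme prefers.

Most people would compare how fast the two peaks fall. However, enough epimerase can pass a filter to keep the donors interconverting, and a transferase that uses only one will then empty both.

First, spike your spare flow-through with fresh UDP-xylose and leave it overnight without transferase. New UDP-arabinose reveals interconversion. The spike is essential because an equilibrated mixture looks the same whether or not epimerase is present. Evidence for such carryover comes from just one system, so let this control decide. If it is positive, remove the activity another way, confirm that the donors survived, and retest.

Next, identify the flavonol glycosides, starting with early samples. Two accepted donors should give a xyloside and an arabinoside, so make sure your column separates them. Offer UDP-xylose that has never met epimerase, and purified UDP-arabinose separately. Match donor loss to glycoside and UDP formation, using a blank without transferase to account for breakdown.

Until then, report that at least one donor is accepted, and leave preference out.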